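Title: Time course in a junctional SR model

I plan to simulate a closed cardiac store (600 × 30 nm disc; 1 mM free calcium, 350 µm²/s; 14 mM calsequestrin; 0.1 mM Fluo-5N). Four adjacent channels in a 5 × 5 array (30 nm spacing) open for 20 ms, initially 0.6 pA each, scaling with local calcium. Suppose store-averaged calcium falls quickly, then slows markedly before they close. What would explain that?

Let's count the calcium first. Taking 600 nm as the diameter, we have about 8.5 × 10⁻¹⁸ litres, holding roughly 5,000 free ions. If 14 mM means calsequestrin binding sites, with rapid binding and a dissociation constant near 0.6 mM, another 45,000 or so are bound. Our initial 2.4 pA removes about 7,500 ions per millisecond, so substantial depletion within 20 ms is unavoidable without refilling.

Two things change as we drain the store. The current falls in proportion to calcium, which alone would give an exponential decline. Calsequestrin also buffers more strongly as calcium approaches and passes below its dissociation constant. At 1 mM, we must remove about four ions to lower the free count by one, whereas at 0.1 mM we must remove about eighteen. The effective time constant therefore stretches from roughly 3 ms to 12 ms. Fluo-5N, at only 0.1 mM, adds little buffering.

Could our four adjacent channels instead be starving themselves locally? Diffusion would have to be the main resistance to outflow. For a thin disc, the concentration drop scales as flux divided by 2π times diffusivity times thickness, giving about 0.2 mM, multiplied by a geometric factor of roughly 1.5 for a central cluster. That lowers the current by about a quarter. However, this gradient forms early and shrinks along with the flux, so it stays a nearly constant fractional penalty. Spreading the open channels across the array, which spans only 120 nm, would change outflow by roughly 10 to 20% and preserve the shape.

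We would therefore explain the slowing by store-wide depletion reducing the current, together with increasingly effective calsequestrin buffering. As a rough estimate, free calcium halves in 3 to 4 ms, then creeps towards 0.1 to 0.15 mM by 20 ms. No channel closure is needed, and the assumed arrangement only modestly changes the timing.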